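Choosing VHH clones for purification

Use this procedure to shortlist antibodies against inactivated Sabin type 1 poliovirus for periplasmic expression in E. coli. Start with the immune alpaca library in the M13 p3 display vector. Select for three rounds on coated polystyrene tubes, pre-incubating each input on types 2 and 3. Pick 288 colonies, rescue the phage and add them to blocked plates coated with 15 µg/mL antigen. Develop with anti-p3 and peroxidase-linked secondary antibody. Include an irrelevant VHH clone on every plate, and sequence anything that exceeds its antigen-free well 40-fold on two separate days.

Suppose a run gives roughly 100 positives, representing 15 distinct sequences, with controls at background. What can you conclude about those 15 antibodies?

Let's start with what a positive well tells us. Phage stayed on the antigen-coated surface at 40 times the antigen-free signal, on two days, while phage carrying an irrelevant VHH did not. That largely excludes sticking to plastic or blocker, and shows that the particle alone isn't enough. The binding depends on the VHH sequence.

Could it also depend on the VHH being attached to phage? Fusion to p3 might support a marginal fold, and particles carrying several copies could flatter a weak binder. To undermine our shortlist, though, this would have to affect most of the 15. VHHs are autonomous, usually soluble domains, with no partner chain or linker to rearrange. Displayed VHHs already fold in the periplasm, where we intend to express them, and p3 joins at the C-terminus, away from the binding loops. Ours also come from an immunised animal, so many will be affinity matured. We may lose a few to poor yield or weak affinity, but wholesale failure is unlikely.

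Next, what exactly are they binding? We selected and screened on antigen adsorbed to polystyrene, which can distort poliovirus capsids, so some clones may recognise altered particles. Pre-incubation on types 2 and 3 should deplete cross-reactive clones and those against shared contaminants, but depletion is rarely complete. Neither point stops us choosing clones to purify, although both limit the labels we can give them.

So we have 15 credible binders to the coated Sabin 1 preparation, and we should expect most to bind as free VHHs. We take them into periplasmic expression and titrate the purified proteins by ELISA, including types 2 and 3 and antibody-captured native antigen. We can't yet claim type specificity, D-antigen specificity, neutralisation, an affinity ranking or 15 different epitopes, but the shortlist is sound.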